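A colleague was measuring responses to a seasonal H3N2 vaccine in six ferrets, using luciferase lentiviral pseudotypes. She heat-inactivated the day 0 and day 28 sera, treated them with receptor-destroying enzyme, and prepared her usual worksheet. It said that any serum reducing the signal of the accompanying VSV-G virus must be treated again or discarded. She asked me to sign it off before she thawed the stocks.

I advised against that rule. Properly treated ferret serum can still neutralize VSV-G nonspecifically, so she risked rejecting sound samples. I recommended the RD114-derived envelope RdPro as her control, although either would suit mouse sera. Because the supporting evidence is limited, she should first test both against several day 0 and day 28 sera at every dilution, particularly the most concentrated. An acceptable envelope keeps its background-subtracted signal near its own no-serum value, within replicate scatter and without a dose-dependent trend. Her rejection rule should be written after that check.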